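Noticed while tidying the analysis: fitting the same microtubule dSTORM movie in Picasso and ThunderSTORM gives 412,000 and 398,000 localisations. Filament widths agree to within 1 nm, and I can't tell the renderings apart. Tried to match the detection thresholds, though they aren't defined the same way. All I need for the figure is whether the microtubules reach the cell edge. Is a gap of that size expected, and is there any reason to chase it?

Yes, that gap is expected, and no, I wouldn't chase it. The difference is 14,000 localisations, or about 3.5%, which is close agreement for two different packages.

Picasso detects spots by their net gradient, while ThunderSTORM by default thresholds a wavelet-filtered image, so no pair of settings will select exactly the same events. They also handle close neighbours and poor fits differently. The disagreement will mostly be over dim, borderline spots that add little to the image, and the higher count isn't necessarily the better one. Widths that agree to within 1 nm and indistinguishable renderings show that your result doesn't depend on the software.

Use whichever package you used for the rest of the paper, and give its version, fitting method, threshold, and any filtering, merging and drift correction in the methods. Save the settings with the localisation file. There's no need to show both analyses.

For the figure itself, what matters more is how you define the cell edge, since the microtubule signal can't show where the cell ends. If you have a brightfield, actin or membrane image of the same field, draw the outline from that and overlay it. Failing that, the faint cytoplasmic background in an average of the raw frames often reveals the boundary well enough, as long as you say that's how you drew it. Set the contrast so that single peripheral filaments stay visible, even if the dense centre saturates, and the panel is ready.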